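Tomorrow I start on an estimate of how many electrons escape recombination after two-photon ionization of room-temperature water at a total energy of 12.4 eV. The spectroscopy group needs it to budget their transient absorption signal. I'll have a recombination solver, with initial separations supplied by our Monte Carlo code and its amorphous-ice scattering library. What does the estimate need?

Escape depends on initial separation, so transport comes first. Ice elastic data place slow electrons farther away than radiolysis implies, which would inflate my signal estimate. One fitted multiplier would leave low and high energies poorly described.

I'll load liquid-derived elastic paths and their corresponding angular distributions, which fit better, converting by σ = 1/(nλ) with n = 33.4 nm⁻³. Labs don't all agree, so I'll check both libraries against photoinjection distances, radiolysis distances and high-energy ranges, holding everything else fixed. If ice runs long and liquid improves the fit, the solver gets the liquid-based separations.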